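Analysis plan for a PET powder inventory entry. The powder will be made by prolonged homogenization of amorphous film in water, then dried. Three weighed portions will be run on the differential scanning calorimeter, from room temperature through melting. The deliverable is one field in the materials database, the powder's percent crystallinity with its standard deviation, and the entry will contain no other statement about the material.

The analysis will use the ordinary enthalpy calculation.

Processing of this kind lowers the mobile amorphous fraction of PET film and raises the rigid amorphous fraction without significantly changing crystallinity. That becomes a problem when matching crystallinity is offered as evidence that a powder is equivalent to its source, or when low crystallinity is taken to promise easy degradation. An equivalence claim would require comparing both amorphous fractions with the unground film, using the heat-capacity step at the glass transition.

This entry reports crystallinity alone. The division of the noncrystalline remainder does not enter that calculation, so the usual value answers the question.

1. Each portion's first heating will be analyzed, because melting erases the state being reported.
2. The cold-crystallization and melting peaks will be integrated to give ΔHcc and ΔHm in joules per gram.
3. Crystallinity will be calculated as Xc = (ΔHm − |ΔHcc|)/(140 J/g). The subtraction removes crystals formed during the scan.

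The mean and standard deviation of the three values will be entered as percentages, and the record will then be closed.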